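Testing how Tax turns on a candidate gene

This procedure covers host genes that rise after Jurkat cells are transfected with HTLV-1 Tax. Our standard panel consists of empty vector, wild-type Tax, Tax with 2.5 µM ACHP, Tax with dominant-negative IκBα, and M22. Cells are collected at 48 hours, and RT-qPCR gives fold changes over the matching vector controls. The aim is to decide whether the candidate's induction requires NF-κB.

1. Split every harvest between RNA and a Tax western within its linear range. Tax stability in T cells can depend on NF-κB, so all three interventions may agree simply because each leaves less Tax. Results elsewhere have been inconsistent, so establish whether it happens in your cultures.
2. Assay Tax mRNA as well, to help distinguish transcript loss from protein loss. Normal mRNA or an NF-κB-independent promoter cannot substitute for the blot.
3. Interpret the panel normally if Tax protein holds steady. Otherwise, step down the wild-type plasmid in uninhibited cells at fixed total DNA, and plot induction against measured Tax. This shows what losing Tax does by itself.
4. Find the expected fold change, E, at each test sample's Tax level. With observed fold change O, the fraction retained is (O − 1)/(E − 1). Avoid dividing by band intensity, which assumes a proportional response.
5. Treat fractions well under one as support for an additional NF-κB requirement. Fractions close to one can be explained by depletion. Draw no conclusion when E is close to one, because there is little induction to lose.
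6. Until protein is matched, name both reduced signaling and reduced Tax as possible explanations.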